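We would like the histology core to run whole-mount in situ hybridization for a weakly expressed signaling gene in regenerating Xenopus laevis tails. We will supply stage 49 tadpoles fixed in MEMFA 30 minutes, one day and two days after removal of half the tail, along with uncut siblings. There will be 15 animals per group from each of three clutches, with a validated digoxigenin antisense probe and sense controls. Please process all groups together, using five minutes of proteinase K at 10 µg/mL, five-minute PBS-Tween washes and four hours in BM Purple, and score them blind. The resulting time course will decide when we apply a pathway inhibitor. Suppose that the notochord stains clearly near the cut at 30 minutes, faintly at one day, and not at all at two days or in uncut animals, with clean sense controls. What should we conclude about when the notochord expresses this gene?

The staining is strongest exactly when the notochord is most open to the outside, and that makes me hesitate to read it as an early pulse of expression. A whole-mount time course reports expression only if the probe and antibody reach the tissue equally well in every group.

By stage 49, the notochord lies within a dense collagenous sheath, beneath muscle and skin. At 30 minutes, the cut end offers a direct way in. By one day, wound epidermis covers it, and by two days the regenerating tissue should seal it further. In uncut animals it was never opened. Five minutes of proteinase K is a mild treatment for such a barrier, and I see nothing showing that it is sufficient at this stage. A gene expressed steadily along the notochord could therefore give this very pattern, including the restriction to the cut.

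I did wonder whether the open end simply traps reagents, given the short washes. The clean sense controls argue against that, as they do against endogenous phosphatase activity. Three clutches, joint processing and blind scoring make chance, batch effects and scorer bias unlikely. However, none of these tests access. A sense probe is blank whether or not it gets in, and validating the antisense probe shows that it recognizes the transcript, without showing that it crosses the sheath. Longer development in BM Purple might reveal weak signal, but it cannot reveal RNA that the probe never reached.

Rapid induction by injury remains possible, since some genes respond within 30 minutes. I just cannot separate it from a change in permeability using these specimens as processed.

I would conclude, with reasonable confidence, that the transcript is present in the notochord near the cut at 30 minutes. I would not conclude that amputation induces it, that it declines by one day, or that it is absent later or in uncut tails. Before you choose the inhibitor window, I would have us repeat the hybridization on longitudinal sections from all four groups, so that the notochord is equally exposed, with a probe for a known notochord transcript on adjacent sections. If that control stains throughout while your gene still peaks at 30 minutes, the early pulse is probably real.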